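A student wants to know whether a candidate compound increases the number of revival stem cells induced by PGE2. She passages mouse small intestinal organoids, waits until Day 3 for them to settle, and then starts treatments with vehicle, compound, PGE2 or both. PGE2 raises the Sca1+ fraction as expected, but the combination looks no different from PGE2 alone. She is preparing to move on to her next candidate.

**Question 1. Does her positive control justify dropping the compound?**

It does not. Freshly plated organoids activate YAP, the driver of the revival state, for approximately three days. A compound that keeps YAP active without switching it on may enhance PGE2 when given on Day 1 and do nothing when given on Day 3. PGE2 itself works at either age, though better early, so its success cannot show that an enhancer had a chance. She should record that Day 3 addition gave no enhancement and that the early YAP-active period remains untested.

**Question 2. How should she repeat the experiment?**

She should keep the compound dose and start earlier. Counting plating as Day 0, she adds compound or vehicle on Day 1, replaces the treatments with or without PGE2 on Day 2, and measures the Sca1+ share of live cells on Day 3. A reasonable PGE2 dose is 500 nM, reduced if induction hits a ceiling. Age-matched controls deal with the passaging response she was waiting out, and a 500 µM melatonin arm checks that enhancement is detectable.

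Within each biological replicate, she computes (both − PGE2) − (compound − vehicle). Consistently positive values indicate more than additivity. She should verify a hit with Clu expression and assay death directly, as poorly budding organoids may just be quiescent.

**Question 3. How can she tell whether timing matters in her case?**

She can stain untreated cultures for nuclear YAP every day through Day 4 and place her dosing ahead of the decline. She can then run equally long treatments beginning on Days 1 and 3, reading active YAP and its target genes. A response only to the earlier start points toward maintenance of existing activity. This check matters because the timing effect is known for just one compound at a high dose, with an inferred mechanism. Direct activators or compounds using other pathways may be exempt, and human, colonic or reinjured cultures require separate time courses.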